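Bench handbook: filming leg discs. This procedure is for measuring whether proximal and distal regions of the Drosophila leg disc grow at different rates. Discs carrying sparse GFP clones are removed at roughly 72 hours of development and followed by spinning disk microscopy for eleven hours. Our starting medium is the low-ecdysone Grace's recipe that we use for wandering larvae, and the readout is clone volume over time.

1. Add 41.5 µl of fresh 10 µg/ml adenosine deaminase to 50 ml of medium, giving 8.3 ng/ml. Larvae secrete deaminases to clear adenosine, which can restrain proliferation. A recipe suited to older tissue may let young discs slow down while still looking normal.

2. Begin with a pilot, placing sibling discs in enzyme or vehicle at dissection. The evidence is qualitative and concerns wing discs, so the benefit for legs needs checking. Record the specific activity and titrate if necessary, since enzyme and serum lots differ.

3. Leave some discs in each group unimaged until the end, to reveal phototoxicity.

4. Segment clones in three dimensions, plot ln(V₂/V₁)/(t₂ − t₁) hourly, and count late mitoses. A whole-movie average can hide a stall that obscures regional differences.

5. Keep the enzyme if it prolongs growth, because the earlier stall then depended on the medium.

6. If growth stalls in both groups, investigate oxygen, compression and insulin signalling. Omit methoprene initially, as it reportedly did not help young wing discs.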